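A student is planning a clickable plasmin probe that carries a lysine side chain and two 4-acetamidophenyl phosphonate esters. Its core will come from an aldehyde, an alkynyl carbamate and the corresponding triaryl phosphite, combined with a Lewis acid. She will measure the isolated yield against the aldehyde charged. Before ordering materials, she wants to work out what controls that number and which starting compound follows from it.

Product forms only from aldehyde that remains available to the carbamate. A Boc-protected NH competes by closing a six-membered ring. A second Boc helps only while it stays attached, and the Lewis acid may remove it, which would explain yields of 5% or below. The nitrogen therefore needs an acid-tolerant mask without an NH, which leads to 5-azidopentanal (potentially explosive, so shield small batches). Roughly 60–70% becomes plausible, subject to a trial reaction. Her phosphite dictates boron trifluoride etherate in acetonitrile. Finally, the esters require mild unmasking, so she should use polymer-supported triphenylphosphine in THF, with water for hydrolysis.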